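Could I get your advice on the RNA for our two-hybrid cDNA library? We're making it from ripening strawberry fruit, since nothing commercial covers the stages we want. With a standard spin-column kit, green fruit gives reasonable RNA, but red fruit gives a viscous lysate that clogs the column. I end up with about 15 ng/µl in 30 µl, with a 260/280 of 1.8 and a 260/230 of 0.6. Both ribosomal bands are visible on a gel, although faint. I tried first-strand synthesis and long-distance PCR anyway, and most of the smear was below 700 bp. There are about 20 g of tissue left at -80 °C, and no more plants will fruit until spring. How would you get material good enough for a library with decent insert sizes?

Switch to CTAB extraction with LiCl precipitation, because ripe fruit's pectin and polyphenols are probably clogging the column and inhibiting reverse transcription. Practise on supermarket strawberries first.

Grind 1 to 2 g in liquid nitrogen and add 10 ml per gram of 65 °C buffer (2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA, fresh 2% mercaptoethanol). Incubate for ten minutes, extract twice with chloroform, and precipitate overnight at 4 °C in 2 M LiCl. Pellet, wash with 70% ethanol, DNase-treat and clean up on your column. If it's still viscous, repeat the LiCl step.

Aim for a 260/230 near 2 and sharp ribosomal bands. Then use minimal PCR cycles and size-select the cDNA, which should extend beyond 3 kb.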